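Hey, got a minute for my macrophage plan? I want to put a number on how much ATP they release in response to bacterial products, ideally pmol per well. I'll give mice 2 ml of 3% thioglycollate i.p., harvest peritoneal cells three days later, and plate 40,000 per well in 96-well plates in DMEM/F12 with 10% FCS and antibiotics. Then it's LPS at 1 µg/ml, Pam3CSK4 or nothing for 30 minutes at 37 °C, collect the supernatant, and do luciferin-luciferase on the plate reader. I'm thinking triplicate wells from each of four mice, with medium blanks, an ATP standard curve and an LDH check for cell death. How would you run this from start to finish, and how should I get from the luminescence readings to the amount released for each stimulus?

I'm wondering what happens to ATP during those 30 minutes. Macrophages carry surface nucleotidases, notably CD39, and FCS adds soluble ATP-degrading enzymes that keep working after collection. Loss would be negligible only if ATP survived for well over half an hour, whereas a half-life of minutes to tens of minutes is plausible here. With an illustrative ten-minute half-life, an early burst would shrink eightfold. Neither medium blanks nor LDH would reveal that, and standards never meet the cells.

The handling has effects too. Changing medium or pipetting onto macrophages releases ATP without killing them, while phenol red, serum and salts reduce luciferase light. Those are manageable with gentle, matched handling and matched standards, but degradation changes what the number means.

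So I'd harvest and plate as planned, let the cells adhere, and wash off the nonadherent ones. I'd switch to 100 µl of serum-free, phenol-red-free medium, rest them for about an hour, and add roughly 100 µM ARL67156, which inhibits breakdown only partly. Then I'd gently add LPS, Pam3CSK4 or equal-volume vehicle, supplying LPS-binding protein throughout if needed without serum. Separate wells would be sampled at 0, 2, 5, 10, 20 and 30 minutes, with parallel wells given a known ATP spike to measure decay under each condition. I'd chill the samples, spin out cells, keep some for LDH and read promptly against standards in the same medium and inhibitor.

For the calculation, I'd subtract blanks, interpolate concentration and multiply by the whole well volume, so 10 nM in 100 µl is 1 pmol. Your original protocol would give only ATP remaining at 30 minutes, probably well below the amount released. To estimate release, I'd take the change in ATP from time zero and add the spike's first-order decay constant multiplied by the area under the ATP-versus-time curve. Finally, I'd subtract the equivalent vehicle value for each mouse and average the four, calling it an estimate because ATP destroyed right at the membrane can still be missed.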